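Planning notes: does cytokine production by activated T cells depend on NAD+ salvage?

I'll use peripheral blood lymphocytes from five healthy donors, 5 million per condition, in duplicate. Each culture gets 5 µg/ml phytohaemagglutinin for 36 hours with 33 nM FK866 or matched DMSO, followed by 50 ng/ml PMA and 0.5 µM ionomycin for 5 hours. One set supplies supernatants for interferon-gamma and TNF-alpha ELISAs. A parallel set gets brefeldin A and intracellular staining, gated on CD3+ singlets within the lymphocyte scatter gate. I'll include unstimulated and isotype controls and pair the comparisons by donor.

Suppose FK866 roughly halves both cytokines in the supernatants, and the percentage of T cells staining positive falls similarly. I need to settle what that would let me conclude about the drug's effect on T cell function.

Let's follow a T cell through the culture. It meets phytohaemagglutinin, starts growing and increases its NAD+ turnover, while FK866 blocks the recycling of nicotinamide through NAMPT. Its NAD+ runs down over many hours, with metabolism and ATP suffering later. At 36 hours we demand a burst of cytokine synthesis, and at 41 hours we measure it.

Is our cell still alive then? If the drug killed half the cells, we could halve the supernatant cytokines without changing any survivor's output. But death from NAD+ depletion in lymphocytes generally develops over several days, so that much loss by 41 hours is unlikely. We also have the staining result. Dead cells mostly leave the lymphocyte scatter gate, so simple cell loss would leave the positive percentage roughly unchanged. To halve it, about half our gated cells would have to be dead yet normal in scatter, or the producers would have to die selectively on a large scale. Some dying cells will slip through, but probably far too few. A fixable viability dye and a live count would cheaply confirm this.

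Could the control cells simply have multiplied more? At this point they are only beginning their first divisions, so a twofold difference in number is unlikely, and we are seeing the same fall in a percentage. We should just draw the gate widely enough to include enlarging blasts.

So we can conclude that FK866 impairs interferon-gamma and TNF-alpha production by activated T cells, with roughly half as many making detectable cytokine, and that cell loss is unlikely to explain it. Because PMA and ionomycin bypass the receptor, the defect persists despite strong downstream stimulation, although it could have developed during priming. This supports dependence on NAD+ salvage, and restoring NAD+ and cytokines with nicotinamide mononucleotide would secure that attribution.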